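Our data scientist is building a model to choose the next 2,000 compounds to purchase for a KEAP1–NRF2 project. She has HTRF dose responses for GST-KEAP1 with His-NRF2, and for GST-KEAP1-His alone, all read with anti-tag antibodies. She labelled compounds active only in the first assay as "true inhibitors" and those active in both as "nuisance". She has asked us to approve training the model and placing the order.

The labels need repair before anything is trained. The second assay contains KEAP1, so the nuisance class may include real KEAP1 ligands, and the model could learn to avoid the chemistry you most want. One plausible but unproven route is that GST dimerisation allows signal to pass between molecules whose association a ligand alters.

1. Relabel compounds active in both assays as pending. Matching potencies do not condemn them, since one binding event could account for both.

2. Prepare His-tagged GST as a control without KEAP1. Titrate GST-KEAP1-His to the primary signal, then use His-GST at the same concentration with identical antibodies and buffer.

3. Collect dose responses in all three assays. Compute R = 10,000 × (665 nm emission / 620 nm emission), then percent inhibition = 100 × (Rvehicle − Rcompound) / (Rvehicle − Rbackground). Review the donor channel for optical interference.

4. Assign "nuisance" where His-GST is inhibited at concentrations comparable to the primary assay. Assign "candidate KEAP1 binder" where GST-KEAP1-His is inhibited and His-GST is flat. Assign "active, site unknown" where both controls are flat. Anything without His-GST data stays pending and must not serve as a negative example.

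5. Test the candidates against GST-free KEAP1 by SPR or thermophoresis. Include the site-unknown group, whose earlier label of "true inhibitors" was also untested.

6. Check disruption of the native complex by co-immunoprecipitation normalised to recovered bait, and then measure pathway activity in cells.

Steps 2 to 4 matter most, because they decide which compounds the model is taught to avoid. Do not simply turn the candidates into positives, however. Aggregation or denaturation can give the same profile, and its predictive value has not been established. Let the binding and cellular results settle those labels, and then train the model and place the order.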